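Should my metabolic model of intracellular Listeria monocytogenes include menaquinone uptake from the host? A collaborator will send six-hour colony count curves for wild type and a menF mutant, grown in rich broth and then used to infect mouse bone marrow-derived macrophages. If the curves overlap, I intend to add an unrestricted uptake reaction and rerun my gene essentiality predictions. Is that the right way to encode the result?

No, because that reaction would make menaquinone synthesis look nonessential on misleading evidence. Broth-grown menF mutants multiply normally in these macrophages for hours, while menaquinone-limited ones are impaired.

Ask your collaborator to include both strains grown overnight in minimal medium containing 25 ng/ml menaquinone. They should use equal viable inocula, give half the infected wells 50 μg/ml menaquinone as a rescue control, and calculate growth from post-entry counts.

Leave unrestricted uptake out, and constrain the model with the limited and rescued curves before rerunning your predictions.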